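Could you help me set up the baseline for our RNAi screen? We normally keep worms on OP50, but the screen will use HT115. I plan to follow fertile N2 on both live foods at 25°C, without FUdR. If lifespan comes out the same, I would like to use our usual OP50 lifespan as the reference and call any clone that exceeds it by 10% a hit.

Your hit threshold is smaller than the effect of the food. Fertile wild-type worms at 25°C live about 15% longer on average on HT115 than on OP50, so inactive clones could pass as hits. A routine logrank test may give you no warning. The foods differ mainly in deaths before day 10 of adulthood, and later deaths can wash that difference out.

1. Before picking worms, write down the generalized Wilcoxon test as your primary comparison. Your software may call it Gehan-Breslow-Wilcoxon. It weights each death time by the number of animals at risk, so it can clearly detect an early gap that logrank overlooks. This choice matters most.

2. Run the foods side by side, score daily from the start of adulthood, and censor lost worms on the day they were last seen.

3. Include empty-vector HT115 on your actual screening plates. Because these contain antibiotic and IPTG, check the timing there with a pilot of about 70–80 worms per group. Overlay the Kaplan-Meier curves. An early gap that has mostly gone when three quarters are dead supports Wilcoxon for subsequent runs, whereas a lasting or late gap calls for logrank.

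4. Report both tests, since Wilcoxon is weaker at finding late effects. Add each group's Kaplan-Meier mean and age at 75% mortality.

5. Calculate an approximate 95% interval as the difference in means ± 1.96 × √(SE₁² + SE₂²), using the standard errors of the two means. This shows how large the food effect could be, which a nonsignificant p-value cannot do.

6. Repeat with independent cohorts. To treat the foods as interchangeable, you would need an interval excluding any shift big enough to affect your hit calls.

For this screen, put empty-vector HT115 controls in every batch and measure your 10% threshold from them.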